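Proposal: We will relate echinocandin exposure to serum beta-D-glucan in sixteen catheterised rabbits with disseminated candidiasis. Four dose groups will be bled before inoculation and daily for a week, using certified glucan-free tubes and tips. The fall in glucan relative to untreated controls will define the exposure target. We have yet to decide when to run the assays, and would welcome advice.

Review: Contaminated labware is the usual fear with glucan, but your certified supplies address that.

My concern is that the marker could be abundant in a subject before the disease exists. Such subjects seem resistant to any treatment, and late testing leaves no chance to recruit others.

This happens with a different fungal marker, galactomannan, which is persistently high in some uninfected rabbits for unknown reasons. That doesn't establish it for glucan, but it warrants a check. Affected animals would tend to inflate your target, and removing them afterwards could gut a group.

Please run the first assays during acclimatisation, before placing catheters. Prespecify a glucan cutoff and check it against uninfected rabbits, since the galactomannan threshold doesn't transfer. Resample high animals and replace those that remain high, buying reserves according to what the first batch shows. Repeat within a day before inoculation, and read the results before assigning doses. Everything drawn later can go into one blinded run.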